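# Testing yeast-expressed P450s for herbicide oxidation

With plant P450s expressed in yeast, both whole-cell and microsomal assays can miss activity, so relying on one risks discarding the right enzyme. Cultures that oxidize bentazon can give no detectable nicosulfuron product in the medium, although their microsomes hydroxylate nicosulfuron. Conversely, pinoxaden and clodinafop can give small amounts of product in 24-hour cultures but none detectable in microsomes.

Poor uptake may explain the nicosulfuron failure, but breakdown in the medium or product retention in cells is also possible. Longer exposure may explain the reverse pattern.

These patterns occur in strain WAT11, with maize CYP81A9 and CYP81A16 for nicosulfuron and certain wheat CYP81s for pinoxaden and clodinafop. They may change with medium or dose, and shouldn't be assumed for related herbicides. In general, a positive control on one substrate cannot validate a negative on another.

For nicosulfuron, start with microsomes, which reveal the missed activity at the cost of membrane preparation and NADPH.

1. Include empty-vector and no-NADPH controls and, where available, an enzyme known to oxidize the same substrate, such as CYP81A9 for nicosulfuron. A format is validated when that enzyme gives clear product and the negative controls do not.
2. Combine 250 µg microsomal protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5.
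3. Add NADPH to 1 mM and incubate at 28 °C for 20 minutes (up to 120 minutes).
4. Stop with one volume of acetonitrile:hydrochloric acid (99:1) and analyze 5 µL by LC–MS. In positive mode, nicosulfuron appears at m/z 411 and its hydroxylated product at 427.
5. For substrates not validated in microsomes, follow a negative with whole-cell feeding, even if expression is confirmed. A workable recipe is 25 µM herbicide in 1 mL of induced culture for 24 hours at 30 °C. Compare the supernatant with an empty-vector control by LC–MS.

Active preparations can lack a carbon monoxide peak at 450 nm. In that case, quantify a unique tryptic peptide against an isotope-labeled standard before comparing rates, remembering that this also counts inactive protein.

Whole-cell screening is appropriate for substrates that already give product that way, such as bentazon and tembotrione. It shows turnover, but specific activities require microsomes.

If your format is validated for the substrate, use it and report negatives as below its detection limit. Otherwise, retest negatives in the other format. If both fail, check substrate stability and cell extracts before reporting no activity detected under those conditions.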